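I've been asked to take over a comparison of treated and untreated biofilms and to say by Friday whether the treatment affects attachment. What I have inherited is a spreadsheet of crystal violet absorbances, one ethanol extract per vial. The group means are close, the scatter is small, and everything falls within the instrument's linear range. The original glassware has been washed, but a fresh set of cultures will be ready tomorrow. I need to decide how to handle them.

Ordinarily I would repeat the ethanol assay and compare means, but that assumes both groups give up the same share of their dye. If the treatment makes the layer hold stain more tightly, extra dye could stay on the glass while the extracts match. I would just reproduce the bias. All the spreadsheet lets me say is that ethanol-extractable dye did not detectably differ.

Tomorrow I'll rinse the vials three times with water, stain for two minutes with 0.05% crystal violet, and rinse three times again. I'll shake them gently in ethanol for an hour, using 5 mL per 30 mL vial and checking that it reaches the whole ring, and then read at 570 nm.

The essential thing is to keep those vials. Once they are drained, I'll look for color against a white background. Then every one gets 5 mL of 10% (v/v) acetic acid, including the controls and any that seem spotless. After an hour I'll read that liquid at 570 nm against acetic acid. Should color linger, I'll repeat the acid step on both groups until the readings are close to blank.

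I also need uninoculated vials, with and without treatment, carried through as blanks. I can't simply add absorbances from two solvents, so I'll make a standard curve in each. Multiplying blank-corrected absorbance by dilution factor and volume, then dividing by the appropriate slope, gives dye mass. Adding the masses gives the total, and the ethanol mass over the total gives recovery.

Friday's report will compare both fractions and the totals. Recovery may prove equal or nearly complete, in which case ethanol was sufficient. I'll write that staining was unchanged only if the confidence interval for the difference in totals rules out an effect we would care about. If totals differ, I'll need an independent measure before attributing that to cell numbers, because matrix takes up the stain as well.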